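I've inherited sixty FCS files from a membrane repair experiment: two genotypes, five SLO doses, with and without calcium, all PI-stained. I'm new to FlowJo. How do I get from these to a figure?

Aim for a dose-response plot of percent PI-positive cells, with four curves covering both genotypes with and without calcium. FlowJo supplies the percentages, and Prism or R makes the graph. Sixty files suggests twenty conditions in triplicate, but check the notebook for whether those are independent experiments and which are the no-toxin controls.

Drag the files into a workspace and add keyword columns for genotype, dose, calcium and replicate. Open a no-toxin sample, or the lowest dose with calcium, and plot FSC-A against SSC-A. Draw a generous polygon excluding only debris. Check it on a high-dose, calcium-free sample, because damaged cells shift in scatter and a tight gate discards them. Double-click inside that gate and select the diagonal of single cells on FSC-A against FSC-H, if height was recorded.

Display the singlets as a PI histogram on a biexponential axis. The channel may be labeled PE, PE-Texas Red or PerCP. Draw a PI-positive gate starting at the upper edge of the no-toxin negative peak (about its 99th percentile), checking both genotypes' baselines. A gate in the valley between the peaks can count partly resealed cells as repaired. That isn't so in every system, so add a bright-only gate around the high-dose, calcium-free peak and check both results against histogram overlays. Without no-toxin samples, use the lowest dose with calcium, which may underestimate leakage. Drag the gate hierarchy onto All Samples, then page through every file. Keep gates identical within each acquisition day, and flag files with only a few thousand cells or fewer.

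In Table Editor, add the frequency of parent for both PI gates, the singlet count and your keywords. Also gate the lower peak and add its median PI, since a shift there can reveal leakage that percentages miss. Export as CSV.

Plot dose on a log axis, with any zero dose shown separately, using color for genotype and dashed lines for calcium-free conditions. Show individual replicates with mean and SD, and add representative histogram overlays from Layout Editor, normalized to mode. If replicates are independent, test genotype and dose by two-way ANOVA on the calcium-containing samples, matching by experiment.

A repair defect appears as more PI-positive cells with calcium, while the calcium-free curves stay similar. If those differ too, consider altered toxin binding or susceptibility. If the genotypes match but recovery lasted five minutes or more, consider repeating at one to two minutes, since slow cells may have caught up.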